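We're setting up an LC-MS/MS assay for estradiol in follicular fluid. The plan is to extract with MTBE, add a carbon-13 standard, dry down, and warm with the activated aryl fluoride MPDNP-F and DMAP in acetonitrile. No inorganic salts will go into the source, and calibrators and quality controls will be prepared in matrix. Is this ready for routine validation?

Best answer: Yes. A salt-free derivatization does invite a question about its organic base, because a base that suits one reagent can give poor yields with another.

The known trouble for estradiol arises with sulfonyl chlorides. There DMAP delivers around 40% of carbonate's product with pyridine-3-sulfonyl chloride and 70% with dansyl chloride, perhaps because it is too weak a base. Quinuclidine in acetonitrile matches carbonate and is the better pick for those two.

Your reagent, however, is an aryl fluoride, which reacts by aromatic substitution, and DMAP is known to promote its reaction with estradiol. The base is chosen for the reagent, and you already have a working pair. Keep the DMAP, run your matrix calibrators and controls, and establish precision and the quantification limit as you would for any new assay.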